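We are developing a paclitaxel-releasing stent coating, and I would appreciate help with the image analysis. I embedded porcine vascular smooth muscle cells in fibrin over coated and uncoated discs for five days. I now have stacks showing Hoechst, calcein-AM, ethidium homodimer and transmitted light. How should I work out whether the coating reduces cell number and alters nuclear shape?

Count cell bodies first, then ask what nucleus each contains. Paclitaxel disrupts mitosis and can leave several nuclear pieces in one cell, inflating a nuclear count. Any cell that loses Hoechst signal would drop out altogether, possibly without turning ethidium-positive. Evidence for that loss comes from high-dose FDI-6, so check whether it occurs in your gels.

Segment calcein without nuclear seeds, and leave roundness filters off to retain elongated cells. Add ethidium-positive cells, flag bodies found only in transmitted light, and report inseparable clusters separately. Detect DNA independently, using depth-matched control thresholds and a debris cutoff that preserves treated fragments. Assign the pieces to bodies and classify each nucleus as intact, fragmented or undetectable.

For each gel, give total cells, the fragmented fraction and f, the number lacking a detectable nucleus over the total. Present nuclear shape together with f, leaving it missing for those cells.

Compare with blinded manual body counts for both disc types. If f rises over the coating, inspect the full stacks and stain fixed gels for lamin before interpreting it.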